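An Xbp1 splicing assay is meant to report stress caused by a treatment. In MC3T3-E1 bone precursor cells, however, replating alone raises splicing for hours. The response follows cell spreading, possibly through membrane tension, and avoiding trypsin does not prevent it. Seeding a day early lets it subside.

A reporter assay in cotton seedlings is meant to measure promoter activity. But the bacteria that deliver the reporter also provoke wound-responsive transcription, and the surfactant Silwet increases it. Gentler delivery is preferred when this would confuse the result.

In each assay, getting the cells ready evokes a response that can be mistaken for their own biology.

**Exercise**

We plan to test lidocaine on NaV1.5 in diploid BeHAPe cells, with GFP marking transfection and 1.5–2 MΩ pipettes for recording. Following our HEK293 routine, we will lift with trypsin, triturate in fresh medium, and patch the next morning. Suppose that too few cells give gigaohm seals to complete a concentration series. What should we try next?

**Solution**

Here too, living cells are handled and then judged, so their reaction may be the obstacle. Dispersal matches replating or inoculation, and membrane condition matches the stress readout. Abandoning the line would be premature. The bone cells warn that changing the enzyme alone may miss the trigger. Their remedy, waiting, is already in our plan, so follow the cotton example and soften the treatment.

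The particular triggers in BeHAPe cells are fresh medium and shear, which produce blebs that hinder sealing. Look for these, and change the preparation.

Filter medium from a culture maintained for a week beyond confluence. The day before recording, lift with Versene, then wash and resuspend in this conditioned medium. Replace most pipetting with passage through 10 µm mesh, and plate sparsely in the same medium. Expect partial relief, choose smooth cells, and fit sealing and lidocaine application within about 30 minutes in bath.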